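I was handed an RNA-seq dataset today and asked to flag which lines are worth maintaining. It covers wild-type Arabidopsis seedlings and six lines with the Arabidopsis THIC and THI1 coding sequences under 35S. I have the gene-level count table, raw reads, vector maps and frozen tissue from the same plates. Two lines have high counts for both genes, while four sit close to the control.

I should count construct-specific reads and get the vitamers measured before dropping anything. A gene-level count pools native and introduced copies, just as coding-region qPCR does. With both transgenes present, totals can look ordinary while free thiamin is up more than tenfold, apparently because native expression falls. THIC has a riboswitch that responds to thiamin pyrophosphate (TPP), but I cannot trust THI1 either, since it can fall without one.

I will add the constructs to the reference and count reads in their unique transcribed regions. Wild type should have none, so I will scale these to a weak confirmed overexpressor. Totals are scaled to wild type, which means I cannot subtract one fold change from the other. Native repression is only an inference so far, and reads from native-only untranslated regions will let me check it.

The frozen tissue goes for LC–MS/MS of free thiamin, thiamin monophosphate and TPP. I will report each beside their molar sum, because TPP dominates that sum. I will suspect silencing only where construct reads are missing and metabolites resemble wild type.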